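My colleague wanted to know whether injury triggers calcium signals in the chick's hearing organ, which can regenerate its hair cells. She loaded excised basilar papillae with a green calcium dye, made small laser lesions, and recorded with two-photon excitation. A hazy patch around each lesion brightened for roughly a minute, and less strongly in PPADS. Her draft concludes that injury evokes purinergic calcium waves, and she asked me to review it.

The conclusion needs papillae that contain no dye. Mouse cochlear epithelium can brighten after damage without an indicator, with similar duration and PPADS sensitivity, so neither observation establishes calcium. Whether chick tissue does this needs checking.

She should mock-load several papillae and repeat the lesions and drug treatment, matching age, position, depth, laser power, gain and lesion size. She should compare absolute fluorescence increases, because dim baselines inflate ratios. Calcium is supported if the brightening follows loaded cells and its amplitude and drug-induced drop clearly exceed the dye-free values. Until then, the draft should say "PPADS-sensitive fluorescence increase".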